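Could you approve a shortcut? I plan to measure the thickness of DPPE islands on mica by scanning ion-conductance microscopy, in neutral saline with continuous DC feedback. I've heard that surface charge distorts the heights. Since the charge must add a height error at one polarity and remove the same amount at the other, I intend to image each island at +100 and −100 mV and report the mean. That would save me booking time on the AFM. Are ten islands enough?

More islands won't help, because the two errors are not equal and opposite. Expect DPPE, which is roughly 5 nm thick, to average near 9 nm. The charge difference between lipid and mica does cause the bias dependence. However, the pipette's standoff probably peaks near zero charge and falls for either sign, which would explain why reversing the voltage does not reverse the error.

Start by imaging one island edge at +100, −100 and again +100 mV, pipette relative to bath, allowing 2–5 minutes after each switch. Include a second layer if you can find one. A reversible change confined to the lipid-to-mica step indicates the artifact. If the height doesn't return, look for drift or a changing sample.

For an accurate thickness, measure between stacked DPPE layers, where matching surfaces cancel the offset. Otherwise, book the AFM, image in the same buffer at about 100 pN, and compare with the expected molecular height.

If you can accept an error of about 1 nm, there is a valid shortcut: report the +100 mV height alone.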